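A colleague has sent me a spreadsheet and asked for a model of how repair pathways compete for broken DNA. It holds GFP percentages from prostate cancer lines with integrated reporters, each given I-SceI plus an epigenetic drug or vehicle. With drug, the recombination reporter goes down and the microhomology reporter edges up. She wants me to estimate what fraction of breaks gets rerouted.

These percentages arise from cells that repaired an I-SceI cut plus cells that would fluoresce regardless. A drug that enlarges the second group can mimic rerouting while inhibiting both pathways. Evidence for such background is sparse, so before modeling I will request drug and vehicle samples without I-SceI in each line, identically dosed and timed. Stable background lets me proceed. An appreciable rise confounds the spreadsheet, and subtraction may not fix it. We would then remeasure using linearized, non-replicating plasmids against equally treated intact ones, accepting that they only approximate chromosomal breaks.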